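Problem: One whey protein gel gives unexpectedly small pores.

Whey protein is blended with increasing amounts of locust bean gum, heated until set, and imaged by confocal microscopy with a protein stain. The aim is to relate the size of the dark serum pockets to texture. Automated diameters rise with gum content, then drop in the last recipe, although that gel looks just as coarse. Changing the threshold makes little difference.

Likely cause: Protein droplets may have been caught in the pockets as the mixture coarsened. Software that fits spheres into dark space must fit them beside each droplet. A small central one costs about half the diameter, and off-centre ones cost less. They are correctly classified as protein, so thresholding will not cure this.

Remedy: Scroll through the pockets looking for detached bright bodies. If you find them, run 3D connected-component labelling on the protein mask. Avoid 2D hole filling, which also deletes sectioned strands. Inspect anything touching the image border, then assign bodies surrounded entirely by serum to the serum phase in a second mask. Note their volume fraction and retain the first mask for phase fractions. Recalculate the same calibrated diameter for every recipe. If the drop disappears, droplets caused it.

Verification: Direct evidence for this remedy is sparse. Draw wall-to-wall lines through pockets, passing over droplets, and compare the lengths with your corrected values. Do likewise in a droplet-free gel to learn the methods' offset. Report marked manual values wherever droplets and walls are inseparable.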